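A step meant to do one thing to a sample can also do a second, leaving you with molecules of your own making. Take hydrochloric acid, used to remove a protecting group. On a very electron-rich ring it can also strip off bromine or substitute chlorine, probably by reversing the original bromination. A routine proton spectrum can miss the chlorinated impostor.

Now consider an indoor air project.

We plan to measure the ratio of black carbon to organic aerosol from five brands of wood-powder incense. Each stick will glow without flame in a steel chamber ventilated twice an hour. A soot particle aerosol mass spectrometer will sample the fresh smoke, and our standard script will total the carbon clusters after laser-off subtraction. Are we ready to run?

Notice that we are again trusting a harsh step to leave susceptible molecules otherwise alone. Our acid is the laser, our vulnerable ring is the organic smoke, and our impostor would be newly made char. Incense would look sootier than it is. Smoldering forest litter can read about tenfold high, probably for this reason, so we should suspect incense too.

The chemist can change acids, but we need our laser, and laser-off subtraction cannot remove what the laser creates. So amend the script first. Calculate black carbon from C₁⁺–C₄⁺ alone, calibrated on those ions, and divide by laser-on organic aerosol. Then compare both versions with thermal-optical filters. If incense shares the problem, only the four-ion ratio should agree.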